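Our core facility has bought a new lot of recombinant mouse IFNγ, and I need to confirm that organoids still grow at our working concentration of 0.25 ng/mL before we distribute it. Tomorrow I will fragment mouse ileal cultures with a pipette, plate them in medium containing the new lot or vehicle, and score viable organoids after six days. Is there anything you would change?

Change when you add it, or you may reject a good lot. This concentration lowers establishment in just-fragmented tissue but spares fragments that have rested for 90 minutes. Since the harm needs both injury and IFNγ, your vehicle wells will look fine and the reagent will take the blame.

Plate everything in cytokine-free medium tomorrow. The next day, take a baseline count and add the lot or vehicle. Refresh after two days and wash out after four, as five days can erode the stem cell pool. Score number and area on day 6.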